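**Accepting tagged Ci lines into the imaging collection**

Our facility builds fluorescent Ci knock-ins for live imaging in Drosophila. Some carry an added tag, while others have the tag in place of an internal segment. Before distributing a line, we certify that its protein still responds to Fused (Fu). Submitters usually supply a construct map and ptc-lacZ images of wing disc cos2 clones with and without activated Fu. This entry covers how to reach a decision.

1. List any Fu sites the tag displaces, including S218, S286/T294, S1230 and S1382. Without Cos2, Fu strongly stimulates intact Ci but fails to stimulate, or inhibits, Ci missing a cluster. Demanding a rise could therefore reject a responsive line.
2. Expect a flat or negative result for such replacements, even hyperactive ones. A segment can contain both inhibitory elements and activating sites.
3. Test each line as the sole Ci source beside dose-matched wild type, using smo clones with and without Cos2. The reversal is not widely established, so check it directly.
4. Divide clone signal by same-experiment wild-type border signal. Subtract activity without Fu from activity with Fu and test two-sided, because decreases are informative.
5. Require wild-type Ci to rise without Cos2, since this verifies the kinase.
6. Stain full-length Ci and Engrailed, because abundance changes and reporter saturation can mislead.
7. Compare the border with and without Fu kinase activity before rejecting a line, since normal signaling may still activate it. Record any lost sites on the certificate.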